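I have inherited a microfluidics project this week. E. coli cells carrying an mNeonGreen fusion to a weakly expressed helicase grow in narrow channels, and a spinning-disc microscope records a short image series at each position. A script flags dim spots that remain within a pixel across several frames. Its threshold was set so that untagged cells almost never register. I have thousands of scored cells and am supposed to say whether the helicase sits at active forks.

First I need a strain making mNeonGreen alone from the helicase's own transcription and translation signals, with comparable brightness and growth, run through the same chip and script. The present threshold rejects only autofluorescence and noise. Free fluorophore can look stationary, even at fork-like positions, in perhaps three cells out of ten, and scoring thousands of cells will not remove that bias. Reports conflict, and this instrument may behave differently, so I will measure it.

I will keep transient spots separate and compare stable-spot fractions across independent runs, calling the fusion f and the control b. If the gap clearly exceeds the scatter between runs, (f − b)/(1 − b) roughly gives the specific fraction, assuming independence.

I also need stationary-phase cells perfused with salts, with no elongation visible. An excess that remains there could be slow diffusion or nonspecific DNA binding, so a fork claim requires beating both controls.

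Tagged replisome subunits of known copy number will set my detection limit. If the helicase matches free mNeonGreen, I will report no detectable binding at that limit.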